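GAL80 is meant to switch a transgene off in selected fly neurons, so that their role can be subtracted. I read that some neurons expected from its promoter's pattern stay switched on, probably because they make too little repressor. They can still drive the effect from which they were supposedly excluded.

I also read about a fly driver named for the peptide sNPF. It works dependably in some brain regions but scarcely marks clock neurons reported to contain that peptide, possibly because it copies the gene's regulation incompletely. Both tools borrow a gene's reputation without covering all its cells.

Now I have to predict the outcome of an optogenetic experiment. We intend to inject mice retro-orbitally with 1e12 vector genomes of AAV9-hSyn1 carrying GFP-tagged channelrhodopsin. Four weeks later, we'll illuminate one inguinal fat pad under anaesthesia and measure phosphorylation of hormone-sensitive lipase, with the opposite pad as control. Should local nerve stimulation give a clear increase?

My prediction would rest on another borrowed reputation, and cells outside a tool's true reach simply behave as before. For the fly promoters I substitute hSyn1, and for the missed neurons, axons without channelrhodopsin. Light wouldn't excite those, so we might see little change and wrongly discount neural control of lipolysis. The flies can't tell me which axons escape, or why.

I should be prepared for a weak response. In this depot, systemic AAV9-hSyn1 can miss tyrosine hydroxylase (TH)-positive and CGRP-positive axons, though most nerves express synapsin, and anti-GFP doesn't uncover them. The cause is unresolved and other groups' findings vary, so I'll check coverage first. I'll propose EF1α, which reaches both classes with less non-neuronal expression than CAG, and restrict the channel with a Cre-dependent construct in a suitable driver line. The pilot will include Cre-negative controls, inspection of adipocytes for leak, and scoring of the tag within TH-stained and CGRP-stained axons.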